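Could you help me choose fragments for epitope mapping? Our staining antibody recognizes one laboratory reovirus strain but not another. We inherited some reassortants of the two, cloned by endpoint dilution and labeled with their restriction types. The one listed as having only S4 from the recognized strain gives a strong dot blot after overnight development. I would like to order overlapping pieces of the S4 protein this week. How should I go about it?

Hold the order until you have confirmed that S4 encodes the target. Every fragment depends on that assignment, and if it is wrong, a blank result could send you searching for a conformational epitope in the wrong protein.

An endpoint well can be founded by more than one particle. Restriction typing examines few sites and can miss another version of a segment, even at levels ordinary sequencing would show. Your antibody might be binding the product of that unlisted segment.

1. Sequence all ten segments from the passage you blotted and from both parental stocks in your freezer. Examine the chromatograms at positions that distinguish the strains. Repeated double peaks along one segment reveal both versions, even when the other nine are pure.

2. Mix the parents in known ratios and establish the smallest minority you can detect in each segment.

3. Repeat the blot with equal virus loading and a signal in the linear range. Overnight development may saturate, making a rare population look fully positive. Calculate the fraction needed to produce the signal as f = (observed − low)/(high − low), using the reassortant's lower confidence bound and the two parental signals. Clean traces exclude this explanation only when f is well above your detection limit.

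4. Pick several fresh plaques, purify them, and genotype and blot each. Finding both positive and negative subclones points to a mixed vial.

5. Tabulate amino acid differences from the parents, since a single substitution can alter binding. Sister plaques inherit the same changes, so include reassortants from separate crosses and the reciprocal, which should lose binding. Check the parental reads for variants that separate crosses might share.

Order the overlapping fragments once binding tracks S4 across verified clones. Until then, record S4 as the candidate suggested by typing, with a second population and extra mutations still possible.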